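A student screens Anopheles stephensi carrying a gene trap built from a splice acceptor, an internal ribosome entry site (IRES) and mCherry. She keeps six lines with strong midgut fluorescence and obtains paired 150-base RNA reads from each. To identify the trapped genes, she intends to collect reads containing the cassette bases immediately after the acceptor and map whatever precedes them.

**Why might her search fail despite the strong signal?**

A cryptic acceptor just ahead of mCherry could remove her search sequence and the IRES while leaving a message that makes fluorescent protein. Any hits might represent only minor isoforms. Neither brightness nor splice-site scores exclude this.

**How should she search instead?**

She should use the start of mCherry's coding sequence, which the fluorescent transcripts retain. She takes enough bases to match neither the genome nor another marker, searches both orientations and requires each mate to match mCherry. She then follows each read upstream until it departs from the cassette, trims the cassette bases and maps the remainder.

**What would establish the true junction?**

It should follow an AG in the cassette and coincide with a host donor, with flanking genomic PCR confirming a correctly oriented insertion downstream. Low IRES coverage supports skipping but cannot give its frequency, partly because RNA structure may suppress coverage. How commonly cassettes behave this way is unknown, so she should compare junction reads among her lines.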